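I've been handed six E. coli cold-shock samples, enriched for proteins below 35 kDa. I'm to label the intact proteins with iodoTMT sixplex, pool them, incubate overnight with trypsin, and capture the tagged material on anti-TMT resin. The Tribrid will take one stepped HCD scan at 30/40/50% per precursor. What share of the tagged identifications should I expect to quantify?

One scan has to provide both sequence and abundance here, which goes badly when the two signals need very different energies. That's the trouble with top-down iodoTMT work. Whole proteoforms sequence at energies that release few reporters, and these settings may fully quantify just a quarter of the cysteine-containing ones.

But that gap depends on what is being fragmented. My proteins are intact when labeled, and after trypsin they reach the instrument as peptides. Tagged peptides give both sequence ions and reporters under ordinary stepped HCD, so the top-down figure doesn't apply.

I expect to quantify nearly all of the tagged identifications, and I'll run the single-scan method as written.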